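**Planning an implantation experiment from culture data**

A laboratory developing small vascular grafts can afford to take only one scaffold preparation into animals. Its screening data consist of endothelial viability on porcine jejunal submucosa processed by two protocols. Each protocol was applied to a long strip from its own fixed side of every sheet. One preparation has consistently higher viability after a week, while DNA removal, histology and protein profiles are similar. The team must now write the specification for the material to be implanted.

Such viability readings arise from both the processing and the tissue that was processed. Jejunal submucosa has visibly smooth and wrinkled regions running beside one another, so long strips may be different starting materials. By the end of a week, the smooth region can hold an advantage of around forty percentage points, which can outweigh the protocol effect. Routine composition tests do not reveal this difference.

When protocol coincides with side, the screen supports no ranking, and adding donors under the same layout does not help. Review retained tissue and photographs, then repeat the screen before writing the specification.

1. Strip off the serosa, locate the two regions by their appearance and photograph them.
2. Separate them at the boundary, recording thickness and native DNA as supporting evidence.
3. Allocate pieces of each region from every donor randomly to both protocols. This is the step that makes the comparison fair. If processing requires full-width sheets, cut across the gut so that each contains both regions, and sample those separately.
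4. Culture the cells for seven days or longer, since early rankings can reverse.
5. Calculate d = viability under A − viability under B for each donor and region. For each region, report mean d ± t × s/√n, where n is the number of donors, s is the standard deviation of d, and t is the critical value for n − 1 degrees of freedom. Pool only when the regional differences agree.
6. Confirm that the ranking is consistent among donors and with spreading or tube formation. Measure mechanical properties by region and direction.

The specification should name the region as well as the protocol. Smooth tissue treated with Tergitol 15-S-9 is a reasonable starting candidate, but the evidence is limited and does not establish performance after implantation. Measure the regional gap locally under a single protocol, and check again for any other species, gut segment or cell type.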